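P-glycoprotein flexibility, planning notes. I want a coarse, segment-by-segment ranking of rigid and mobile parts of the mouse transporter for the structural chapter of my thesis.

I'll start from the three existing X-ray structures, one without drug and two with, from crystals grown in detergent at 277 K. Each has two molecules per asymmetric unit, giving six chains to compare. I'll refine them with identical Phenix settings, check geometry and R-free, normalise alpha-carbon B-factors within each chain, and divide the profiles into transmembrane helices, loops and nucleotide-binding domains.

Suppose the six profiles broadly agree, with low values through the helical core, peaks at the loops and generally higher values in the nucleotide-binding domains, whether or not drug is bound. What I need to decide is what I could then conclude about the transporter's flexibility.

One concern is that cold, detergent-grown crystals might show a different pattern from protein in a warm bilayer. Temperature and surroundings certainly affect amplitudes and the opening of the transporter. To overturn this ranking, however, they would have to make packed helices more mobile than exposed loops and peripheral domains. That is unlikely, because the ordering follows mainly from packing and connectivity, detergent still covers the hydrophobic belt, and a bilayer would be expected to restrain the core at least as well. Normalisation also removes overall differences in scale.

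B-factors additionally absorb lattice disorder and refinement effects, especially at modest resolution, and related crystals share contacts, so the six chains are not fully independent. A contact could quieten an individual loop, but agreement between two differently packed molecules makes it unlikely that contacts created the whole pattern. High values in the nucleotide-binding domains may largely reflect displacement of each domain as a unit, which still counts as positional mobility but need not mean a loose internal fold.

The profiles would therefore support the intended coarse conclusion: mouse P-glycoprotein has a comparatively rigid transmembrane helical core, with more mobile loops and nucleotide-binding domains, and this ordering holds with and without drug. The chapter can present it as relative mobility inferred from crystallographic B-factors in the crystallised conformation, likely to carry over qualitatively to the membrane. It does not give amplitudes or rates, and within-chain normalisation would hide any uniform stiffening by drug, but the ranking requires none of these.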